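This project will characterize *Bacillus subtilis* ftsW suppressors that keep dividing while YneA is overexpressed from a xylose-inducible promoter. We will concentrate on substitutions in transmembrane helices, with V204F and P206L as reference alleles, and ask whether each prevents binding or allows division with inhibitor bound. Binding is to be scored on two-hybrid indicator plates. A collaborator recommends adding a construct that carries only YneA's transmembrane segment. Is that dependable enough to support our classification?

The segment assay is dependable for the reference alleles. Both weaken FtsW's association with the segment, which YneA needs to reach the septum, and both remove visible recruitment of overexpressed YneA. Their full-length two-hybrid colour nevertheless looks no weaker than the already faint wild-type colour, so that assay alone would misclassify them as retaining binding. New suppressors could work by other routes, and each will be assessed by both imaging and binding.

1. We will rebuild every substitution at the native locus and confirm resistance against the parent.

2. We will image fluorescently tagged YneA together with an independent division marker, using identical xylose induction for all strains. Intact rings with diffuse YneA will count as failed recruitment, regardless of plate colour.

3. We will blot the same cultures to establish that the fusion is intact and present at comparable levels.

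4. We will test the transmembrane segment against wild-type FtsW and every variant by two-hybrid assay. Full-length YneA and negative controls will be run under the same conditions. The segment localizes only faintly and does not block division, but its ability to localize is what qualifies it as a probe. The reference alleles should give less signal with it than wild type does.

5. We will confirm reduced association by co-immunoprecipitating the segment with FtsW from *B. subtilis*, or by split GFP.

6. We will limit conclusions to overexpression unless an allele is also tested under DNA damage. P206L, for example, gives no evident resistance when mitomycin C induces YneA.

Alleles that preserve septal YneA will go forward to tests of activation or tolerance. Alleles that lose both septal YneA and segment binding will be classified as recruitment-defective, even if their full-length colonies match wild type.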